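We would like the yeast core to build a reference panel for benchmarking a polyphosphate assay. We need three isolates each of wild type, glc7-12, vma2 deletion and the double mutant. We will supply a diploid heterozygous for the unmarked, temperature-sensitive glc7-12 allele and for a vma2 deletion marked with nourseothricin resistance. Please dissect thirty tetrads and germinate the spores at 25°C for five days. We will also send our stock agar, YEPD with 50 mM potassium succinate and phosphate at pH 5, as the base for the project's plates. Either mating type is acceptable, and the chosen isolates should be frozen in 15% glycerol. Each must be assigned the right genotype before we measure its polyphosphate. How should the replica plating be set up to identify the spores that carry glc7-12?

Ordinarily we would replicate onto the stock agar at 25°C and 37°C and call every heat-sensitive spore glc7-12. That works only if the allele reliably stops growth on those plates and nothing else does.

Germination at 25°C and pH 5 suits both mutations, so we have no particular reason to expect a missing class. Heat is less straightforward. Cells without Vma2 grow slowly and tolerate stress poorly, so they might fail at 37°C with normal GLC7. The deletion might also modify the glc7-12 phenotype.

The agar could mislead us in the other direction. Glc7 is involved in ion homeostasis and cell integrity, and conditional phenotypes can depend on salts and pH. Acidic, potassium-supplemented medium might therefore let glc7-12 grow at 37°C, and its being our stock does not exclude that. Ordinary YEPD avoids this risk, but is less favourable to vma2 cells. Neither medium is thus a safe direct test for the double mutant.

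Segregation gets us around this, because we can score temperature sensitivity in the VMA2 spores and infer their sisters. If both drug-sensitive spores in a tetrad tolerate heat, both resistant spores must be double mutants. If both are heat-sensitive, both resistant spores are vma2 singles. The genes are on different chromosomes, so we expect roughly 30 × 1/6 = 5 tetrads of each kind, giving 5 × 2 = 10 isolates per genotype before losses.

So we should dissect on stock agar, then replicate lightly onto ordinary unbuffered YEPD at 25°C and 37°C, stock agar at both temperatures, and nourseothricin YEPD at 25°C, reading daily for three days. We call glc7-12 from the unbuffered pair in drug-sensitive spores, while the stock pair shows whether buffering masks it. We then choose our isolates from complete tetrads of those two kinds with 2:2 drug resistance, and freeze them from the 25°C stock plate.

As a precaution, we should include known wild-type, glc7-12 and vma2 strains on every plate. Whether the buffer really rescues growth is uncertain, but these assignments should be reliable either way, and thirty tetrads will probably supply three of each if viability is good.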